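End-capture sequencing is meant to show where RNA has been cut. One version accepts only monophosphate ends. In Bacillus subtilis lacking RNase J1, cuts leaving a hydroxyl go unseen until the cell trims off two nucleotides, so they are assigned the wrong position and chemistry.

The general difficulty is that a method can perform flawlessly on its preferred substrate while missing a close chemical relative.

**Exercise**

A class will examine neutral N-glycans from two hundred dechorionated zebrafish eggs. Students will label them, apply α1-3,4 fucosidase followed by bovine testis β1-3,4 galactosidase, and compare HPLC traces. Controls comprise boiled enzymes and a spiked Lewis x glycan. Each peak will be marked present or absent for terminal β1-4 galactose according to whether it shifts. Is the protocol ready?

**Solution**

The scoring assumes that all forms of the target respond like the control. Any that do not will be filed as missing. The spike corresponds to the monophosphate end, and a resistant galactose to the hydroxyl end. However, nothing in this protocol trims the hidden form into view, so students would record a false absence.

The protocol needs revision. Zebrafish egg antennae can carry an extra β1-4 galactose on the galactose of Lewis x. Bovine galactosidase fails to remove it, and its presence blocks the fucosidase, however well the spike digests.

Add a third score, "resistant, unresolved", for unshifted peaks. Supply LC-MS compositions so that students can flag hexoses beyond three core mannoses and one galactose per antenna. Use a β1-4-specific enzyme to assign linkage, and trust its negatives only after testing it on a known capped glycan. Otherwise, allow "absent" only on compositional or structural evidence.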